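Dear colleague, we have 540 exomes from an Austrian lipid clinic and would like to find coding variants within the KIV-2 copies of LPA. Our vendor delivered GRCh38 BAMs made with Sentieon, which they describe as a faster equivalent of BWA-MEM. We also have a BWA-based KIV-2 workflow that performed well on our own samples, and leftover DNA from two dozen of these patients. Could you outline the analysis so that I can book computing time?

First, remap every read to the whole genome with your validated BWA version, options and reference. Request the FASTQs, or group each complete BAM by read name and export paired FASTQ.

The initial alignment decides which reads count as KIV-2. Realigning to one unit cannot retrieve those placed elsewhere, and intruders become false variants. Even a supposedly equivalent aligner may cost around twenty points of F1. Evidence is thin on whether software, settings or reference is responsible, so skip remapping only if a subset processed both ways gives matching calls.

Next, count LPA reads with the T-allele motif at KIV-3 exon 1 position 86. Above the mean plus two standard deviations of comparably sequenced KIV-2B noncarriers, extract the whole repeat. Otherwise, omit the KIV-2B unit's first-exon region. Use strict boundaries and retain multimappers.

Finally, realign to one unit and call down to about 1%. Use the leftover DNA for repeat-specific amplicon sequencing, and calculate F1 = 2TP/(2TP + FP + FN) for each subtype.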